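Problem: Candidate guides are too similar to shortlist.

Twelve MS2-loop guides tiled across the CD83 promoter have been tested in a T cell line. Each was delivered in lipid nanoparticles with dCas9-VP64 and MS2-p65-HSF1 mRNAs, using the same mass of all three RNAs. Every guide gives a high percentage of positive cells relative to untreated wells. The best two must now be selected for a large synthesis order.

Likely cause: Too much MS2-p65-HSF1 (MPH) can activate the promoter independently of targeting, making inactive and effective guides look alike. These scores cannot yet support an order.

Check: Substitute a scrambled MS2-loop guide in the same mixture. A high reading reveals background.

Remedy: Correct the proportions, then rank again.

1. Formulate the RNAs separately, taking 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide, by mass) as the reference. A severalfold MPH reduction still leaves a large excess.
2. For 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng. Cover 0.1 to 100 ng MPH, including 0.6 ng, and add a zero.
3. Pair scrambled with targeting wells throughout, using a validated guide or, failing that, several candidates.
4. Select the minimum MPH giving a near-maximal targeting-minus-scrambled difference with scrambled near baseline.
5. Co-encapsulate, adjust total dose and confirm that background remains low.
6. Retest all twelve and order the two that most exceed scrambled.

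Limits: Evidence for the reference ratio is sparse, and promoters may differ in susceptibility. Let the scrambled series establish the background for CD83.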